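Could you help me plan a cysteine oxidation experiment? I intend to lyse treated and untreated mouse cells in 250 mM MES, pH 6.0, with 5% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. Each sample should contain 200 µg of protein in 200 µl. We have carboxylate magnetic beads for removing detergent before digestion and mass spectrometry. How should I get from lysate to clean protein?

The usual move is to raise the pH before bead cleanup, but here that adds a step you don't need. SP3, in which ethanol drives protein capture on your beads, works efficiently from this pH 6.0 buffer, even with 100 mM N-ethylmaleimide present.

Once the DNA is sheared and blocking is finished, add 40 µl of beads at 50 µg/µl to each unadjusted lysate. Add 400 µl of absolute ethanol, mix, separate on a magnet and wash twice with 80% ethanol. Then move the beads into 50 mM HEPES, pH 7.7, for digestion.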